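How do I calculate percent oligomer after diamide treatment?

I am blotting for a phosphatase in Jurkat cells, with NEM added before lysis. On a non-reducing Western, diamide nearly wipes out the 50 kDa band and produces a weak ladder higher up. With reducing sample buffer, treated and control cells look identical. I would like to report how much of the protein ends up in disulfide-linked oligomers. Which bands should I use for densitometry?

No choice of bands on that membrane will tell you. Oxidation can reversibly hide monomer from an antibody, so most of your phosphatase might still sit at 50 kDa. Reducing buffer would restore the band either way.

Separate first and reduce afterwards. Soak an excised non-reducing lane in DTT (try 500 mM, 65 °C, 15 minutes), lay it across another gel, run, and blot. At 50 kDa, original monomer lands on the diagonal (D), while subunits freed from oligomers land beside it (summed as C). Percent oligomer is roughly 100 × C/(C + D), using unsaturated signals.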